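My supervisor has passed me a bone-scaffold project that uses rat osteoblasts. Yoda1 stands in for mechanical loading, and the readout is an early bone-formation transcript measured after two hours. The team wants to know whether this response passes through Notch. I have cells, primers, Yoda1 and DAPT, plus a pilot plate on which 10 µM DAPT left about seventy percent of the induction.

Most people would repeat the plate and credit Notch with the missing portion. But replication won't tell me where DAPT acts. It can dampen Yoda1-driven calcium entry by close to a third in endothelium, enough to make my pilot ambiguous. That is thinly documented, and osteoblasts may differ.

So I'll order GI254023X, which should stop the ADAM10 step at 5 µM while sparing calcium. Vehicle, DAPT and GI254023X will each be run with and without Yoda1. I'll collect protein for cleaved Notch1 at half an hour and RNA at two hours, referring everything to the shared vehicle wells.

Sister wells get fura-2 and identical drug timing. After removing baseline, I'll integrate 340/380 over one window extending through the sustained phase and subtract each unstimulated partner. One minus the inhibitor-to-vehicle area ratio gives the calcium loss, which I won't treat as a linear correction.

If GI254023X preserves calcium and lowers induction, I'll test Notch1 itself by knockdown, rechecking calcium. If it blocks cleavage yet leaves induction untouched, I'll suspect DAPT's upstream effect.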